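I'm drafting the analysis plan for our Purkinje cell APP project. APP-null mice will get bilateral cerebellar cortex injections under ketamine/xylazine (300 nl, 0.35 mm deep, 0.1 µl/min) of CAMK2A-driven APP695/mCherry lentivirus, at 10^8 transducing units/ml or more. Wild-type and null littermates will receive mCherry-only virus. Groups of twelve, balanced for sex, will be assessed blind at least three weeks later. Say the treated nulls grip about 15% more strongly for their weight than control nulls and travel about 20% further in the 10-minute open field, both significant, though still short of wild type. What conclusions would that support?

I first wonder which cells would actually make the APP. Lentivirus can enter glia and interneurons, and a promoter fragment needn't be perfectly selective. However, CaMKIIα in the cerebellar cortex is characteristically a Purkinje cell protein, and a small, shallow injection should largely spare the deep nuclei. To overturn the attribution, expression elsewhere would need to be substantial and drive the improvement itself. Minor leakage seems much likelier, and comparing mCherry with calbindin staining would document that.

Next I consider whether grip per unit weight could rise simply because treated mice are lighter. That would require about 13% lower weight than control nulls, which seems unlikely after a local injection and wouldn't readily explain the extra distance. Reporting raw force and weight will settle it. Surgery, anaesthesia and viral exposure are matched by the mCherry controls.

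I would therefore conclude that restoring APP695 in the cerebellar cortex, predominantly in Purkinje cells given the expected histology, is sufficient to partly improve grip and locomotor activity in APP-null mice. That supports a contribution of Purkinje cell APP to motor function and shows that some of the deficit is reversible. It wouldn't establish that APP is required in those cells, or whether it acts there or through secreted fragments. The remaining gap from wild type is unsurprising with such limited coverage, and could also reflect developmental effects or APP loss elsewhere.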